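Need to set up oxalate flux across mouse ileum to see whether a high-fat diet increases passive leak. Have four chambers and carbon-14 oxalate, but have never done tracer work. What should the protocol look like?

I'd measure mucosal to serosal flux under short circuit, with tritiated mannitol alongside if you can get it. Oxalate absorption in mouse ileum is largely paracellular, so a leak should raise oxalate flux, mannitol flux and usually conductance together. Arrange training and waste disposal with radiation safety first, and rehearse once without label.

Mount four pieces of distal ileum per mouse, avoiding Peyer's patches, in about 4 mL per side of bicarbonate Ringer at 37°C with carbogen. Use 10 mM serosal glucose and 10 mM mucosal mannitol. After 20 minutes, add roughly 1 to 2 µCi of each tracer to the donor bath. Calculate how much oxalate the label contributes, match it with cold oxalate opposite, and keep the total in the low micromolar range to avoid calcium oxalate precipitation.

Allow 30 minutes for steady state, then take 500 µL from the receiver at time zero and every 15 minutes for an hour, replacing it with matching unlabelled buffer. Take 20 µL from the donor at the start and end, using a separate pipette, since the slightest carryover swamps receiver counts. Make samples and blanks up to equal volume, add scintillant, and count with dual-label quench correction. Record conductance throughout and finish with 10 µM forskolin to check viability.

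Plot cumulative receiver dpm against time, correcting for what you removed. The slope in dpm per second, divided by area in cm² and donor dpm per mL, gives permeability in cm/s. Multiply by oxalate concentration for flux.

I'd run two chambers in each direction, paired by conductance within about 25%, because reduced SLC26A6 secretion can also increase apparent absorption. If you only want the passive component, run all four mucosal to serosal, two with mucosal DIDS to inhibit exchange. Without tritium, FITC-dextran 4 kDa is a workable leak marker. Start with six to eight mice per diet, alternate the groups, and treat each mouse as one replicate.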